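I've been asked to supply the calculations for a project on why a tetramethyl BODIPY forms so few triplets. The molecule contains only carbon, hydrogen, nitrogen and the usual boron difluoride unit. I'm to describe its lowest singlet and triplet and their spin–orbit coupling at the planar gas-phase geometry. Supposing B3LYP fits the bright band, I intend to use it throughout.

Would that fit hide anything I need? It does in core-iodinated BODIPYs, where B3LYP handles the bright singlets well but drops the strongly coupled iodine-to-ring charge-transfer states over 1 eV below where they belong. That failure requires iodine lone pairs, and my molecule has no iodine. There are no iodine (n,π*) or C–I σ* states to misplace or borrow coupling from, and the two states I'm describing are local ring excitations. I'll use B3LYP, compute S1, T1 and their coupling, and write them up in the normal way.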